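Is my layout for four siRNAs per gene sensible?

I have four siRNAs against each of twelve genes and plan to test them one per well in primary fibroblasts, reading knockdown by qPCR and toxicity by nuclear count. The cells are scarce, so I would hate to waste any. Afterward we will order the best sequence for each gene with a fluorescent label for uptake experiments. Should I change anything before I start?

Best answer: Keep your layout. If you were only ranking genes, I would suggest duplicate pools, with leftover wells going to new sequences, because a four-siRNA pool can match the reproducibility of averaged singles in a quarter of the wells. Experience with that is mixed, so you would check it against another vendor's reagents.

But you are choosing one sequence to order, and a pool cannot tell you which member worked. Transfect them individually at equal concentration alongside non-targeting controls, repeat independently, and pick the strongest consistent knockdown with acceptable toxicity.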